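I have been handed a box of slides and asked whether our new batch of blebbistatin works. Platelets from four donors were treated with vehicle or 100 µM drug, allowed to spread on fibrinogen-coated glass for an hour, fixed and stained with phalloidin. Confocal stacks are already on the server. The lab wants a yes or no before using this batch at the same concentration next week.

My first thought is whether cell shape can be trusted to report myosin activity. It misleads when inhibition is mild, because a little remaining activity seems enough to build a normal-looking cytoskeleton. At a few micromolar, I would need STED and STORM to look for looser packing within actin bundles, myosin clusters and adhesions.

These cells received 100 µM, though, which should inhibit myosin almost completely. That is well above the roughly 16 µM beyond which outlines and actin alignment start to change. The confocal stacks will answer the question.

I will code the file names and take about 20 to 50 cells per condition from each donor. I will measure circularity and actin alignment and count actin nodules, keeping the analysis settings fixed. Then I will compare each donor's treated summary with the matching vehicle summary. An active batch should give irregular outlines, poorly aligned actin and more nodules. I will record spread area too, but it can stay normal even at this dose, so my verdict will rest on the other three measurements.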